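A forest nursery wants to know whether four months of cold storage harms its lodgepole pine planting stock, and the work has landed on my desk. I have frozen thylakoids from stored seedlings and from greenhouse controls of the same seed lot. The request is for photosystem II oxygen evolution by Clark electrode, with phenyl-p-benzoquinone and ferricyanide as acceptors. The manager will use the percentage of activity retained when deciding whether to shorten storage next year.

I should purge every assay with nitrogen to zero oxygen, once before the thylakoids go in and again just after. Scots pine membranes take up oxygen under light despite these acceptors, more so when cold-acclimated. If lodgepole behaves similarly, an assay in air could make ordinary acclimation look like severe storage damage, and subtracting the dark slope wouldn't help.

At the bench, that means gassing the buffer and acceptors through a needle in the closed chamber, loading the sample in darkness, and gassing for another 8–10 seconds or until the oxygen it introduced is gone. With the gas off and no bubbles trapped, I seal and illuminate straight away for a minute.

I want the earliest linear stretch, before oxygen builds up. My net rate in µmol O₂/mg chlorophyll/hour is 60 × chamber volume (mL) × drift-corrected slope (nmol/mL/min) ÷ chlorophyll (µg). I'll also record the minute's net yield.

I can't assume this carries over between species, so both groups get duplicate aliquots in air. Weaker or falling traces there would show that the purge is needed.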